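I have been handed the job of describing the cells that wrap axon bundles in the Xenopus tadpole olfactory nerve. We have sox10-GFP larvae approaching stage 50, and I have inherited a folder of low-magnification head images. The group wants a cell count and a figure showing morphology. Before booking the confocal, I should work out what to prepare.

Above all, I need a vimentin stain. It should reveal some 300 spindle-shaped cells throughout each nerve. Our reporter is likely to show just a scattering of round cells near the surface, even if I boost it with anti-GFP. Nobody knows what those are, so I will call them sox10-GFP-positive cells and tally them separately.

Working backward, I must electroporate fluorescent dextran into the nose about three days before fixing. Then come a one-hour fix, horizontal slices at 300 µm, and two nights in anti-vimentin (1:250, 4°C), followed by secondary antibody and a nuclear dye for counting.

I will image the full depth and examine cross-sections at the front, middle, and back for processes encircling axons. An outer sleeve alone could be fibroblasts, so even my vimentin count gets the word "putative." For the figure, I will fill single cells with dextran, since vimentin shows only their cytoskeleton.

Other groups do not all see the same thing. My first session will therefore check both labels in our own tadpoles.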